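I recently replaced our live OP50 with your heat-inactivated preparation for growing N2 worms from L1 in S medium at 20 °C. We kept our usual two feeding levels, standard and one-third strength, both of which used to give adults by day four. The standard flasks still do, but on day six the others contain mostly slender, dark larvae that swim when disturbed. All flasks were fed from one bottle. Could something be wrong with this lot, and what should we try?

Those larvae are most likely dauers, formed because the one-third ration is now too little food. Heat-inactivated bacteria can tolerate far less dilution than live OP50, probably because heating destroys nutrients that larvae need. Even halving an adequate ration can trigger dauer entry, and crowding adds to the risk. Normal growth in your standard flasks from the same bottle makes a faulty lot unlikely.

To confirm, treat a sample with 1% SDS for 30 minutes, alongside worms from a standard flask. Dauers survive, while other stages, including merely underfed larvae, die.

For the next run:

- If you want restricted adults, grow everything at standard strength until young adulthood, then wash and reduce the food, which bypasses the dauer decision.
- If restriction must start at L1, find the threshold for each lot, since it may vary. Start with fresh L1s and compare one-third, half, two-thirds, full and double strength at your usual worm density. Use the lowest level at which nearly all become adults on time as your new low ration. If that is full strength, make double your high ration.
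- Include a one-third flask with a third as many worms. If these mature, reducing density is another solution.
- Resuspend the bottle thoroughly before dispensing, since cells settle, and check daily for clearing.

The arrested worms should resume development in fresh medium with full food, but leave them out of comparisons because passing through dauer alters adult physiology. The few that escaped arrest are a biased sample, so omit those too. If the standard flasks also slow down, send us the lot number and storage history, and run a live OP50 control alongside.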